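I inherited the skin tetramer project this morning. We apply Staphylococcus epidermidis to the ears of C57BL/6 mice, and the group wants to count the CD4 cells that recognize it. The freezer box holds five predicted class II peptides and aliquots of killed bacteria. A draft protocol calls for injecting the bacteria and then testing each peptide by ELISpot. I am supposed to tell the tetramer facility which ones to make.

A whole bacterium offers so many epitopes that the cells responding to any one may be too scarce for ELISpot. At one per 100,000, I would be trying to see five spots above background. The draft might catch a strongly dominant epitope, but a blank well would not justify dropping anything.

I will therefore put the peptides in the mice and the bacteria in the wells. Once the specific cells are expanded, I can ask whether splenocytes fed bacteria display their epitope.

First I will check the candidates, preferring abundant surface or secreted proteins and marking down cleaved signal peptides or strong alternative binding registers.

With only five, each gets its own group, which makes any bacterial response attributable. The subcutaneous dose is 100 µg peptide with 25 µg LPS in incomplete Freund's adjuvant. A sixth group gets adjuvant alone.

On day 12, I will purify CD4 cells from spleen and draining nodes, then combine 500,000 with 300,000 irradiated naive splenocytes per well. Separate wells get peptide at 25 µg/mL, killed bacteria, medium, irrelevant peptide or ConA. I will try 10⁸ bacteria and titrate for the clearest difference between groups. I will read IFN-γ after about 46 hours, since IL-17A alone could miss something useful.

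After subtracting medium counts, I need both peptide and bacterial responses to beat the adjuvant group. Even a huge response to peptide alone establishes only immunogenicity.

If two pass, I will order both, since either could fail. Then I will colonize ears, magnetically enrich tetramer binders from draining nodes, and look for more CD44-high CD4 binders than in sham mice, with almost no CD8 binding. The design has a narrow evidence base, and that staining is my only proof that skin colonization primes these cells.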